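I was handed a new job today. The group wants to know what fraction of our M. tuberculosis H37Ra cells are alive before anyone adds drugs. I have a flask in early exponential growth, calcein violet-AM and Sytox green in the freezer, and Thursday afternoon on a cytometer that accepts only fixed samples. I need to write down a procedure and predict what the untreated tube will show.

My instinct is to predict 65% live, allowing for the waxy wall and for leakage in fixative. But calcein gets in well and both signals survive formaldehyde, so that allowance would only hide a problem. I should predict 90–95% calcein-only and 0–5% Sytox-only. That expectation belongs to H37Rv, from a single laboratory, so I will have to verify it for H37Ra.

I will dissolve a fresh vial of calcein violet-AM in 25 µl DMSO and add 0.5 µl to 100 µl of dilute culture, with Sytox at 0.2 µM final. After an hour in the dark at 37°C, I will spin at about 2,900 × g for two minutes and resuspend in buffered 4% formaldehyde for 30 minutes. I need no extra wash, but I do need locally validated inactivation before the tubes leave containment. Calcein goes on the 405 nm laser with a 450/50 filter, and Sytox on 488 nm with 530/40.

The gates deserve most of my attention. Unstained cells give me the calcein threshold and a double-negative region holding over 95% of them. They cannot give me the live gate's Sytox edge, because living cells pick up some background. I will draw that edge around the entire live cluster in my dual-stained, untreated tube. Dual-stained, heat-killed cells will define the dead polygon, leaving the remaining upper region as double-positive. Single stains will reveal spillover, and mixtures with 0, 25, 50, 75 and 100% killed cells should read back correctly.

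What if I still get 65%? I will recheck the polygon and then the flask's age, since old cultures drift into the double-positive region while still forming colonies.

When drug work begins, I will need age-matched untreated tubes at each sampling, plus colony counts, because calcein does not prove that a cell can regrow.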